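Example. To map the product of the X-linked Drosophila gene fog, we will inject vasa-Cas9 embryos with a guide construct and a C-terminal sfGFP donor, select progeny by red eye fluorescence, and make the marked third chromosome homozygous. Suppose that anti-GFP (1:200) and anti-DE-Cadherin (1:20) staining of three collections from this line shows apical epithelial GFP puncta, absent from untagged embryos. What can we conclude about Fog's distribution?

Let's draw the chromosomes first. We have fog on the X, so a correct knock-in puts both sfGFP and its eye marker on the X. But the marker we made homozygous is on the third. If that assignment is right, we have followed something other than the intended allele, perhaps a donor inserted elsewhere or a red-marked transgene from the injection stock.

Could the puncta still be Fog? Their absence from untagged embryos argues against antibody background, and DE-Cadherin places them apically. Neither tells us what GFP is attached to or which promoter drives it. Apical puncta are plausible for secreted Fog, but an ectopic fusion could produce them too, and all three collections share the same insertion. We might also have carried along a correctly tagged X, but our selection hasn't established that.

So we can conclude that this line makes an apical, punctate GFP-containing product, but we cannot yet assign that pattern to endogenous Fog. We should outcross marked males, since an X-linked marker will reach all daughters and no sons, and sequence PCR products spanning both fog junctions, using primers outside the homology arms. If fog is untagged, we need a new, verified X-linked line.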